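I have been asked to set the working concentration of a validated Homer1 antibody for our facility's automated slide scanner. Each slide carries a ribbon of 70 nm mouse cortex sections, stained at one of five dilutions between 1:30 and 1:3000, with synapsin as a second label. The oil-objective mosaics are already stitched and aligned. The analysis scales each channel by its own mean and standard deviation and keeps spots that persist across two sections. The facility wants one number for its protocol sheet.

In normalized, size-filtered stacks, a good antibody tends to lose its synaptic and nonsynaptic spots at about the same rate as it is diluted. Collecting the images on a scanner gives me no reason to expect otherwise. If I hunt for a peak in the share of spots at synapses, I will probably be choosing among small bumps on a level line, while the actual count drops severalfold.

So I need two numbers per slide. I will combine Homer1 and synapsin probabilities within a 0.6 µm adjacency window, try a cutoff of 0.9, inspect a patch, and then hold the cutoff constant. Detected synapses divided by tissue volume gives density. The same count divided by all Homer1 puncta gives synaptic fraction.

The protocol sheet gets the most dilute condition that still holds density near its best value. Only a large improvement in fraction would justify going further. Evidence for the level fraction is limited, so I will plot both numbers against dilution and confirm the choice on a second ribbon.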